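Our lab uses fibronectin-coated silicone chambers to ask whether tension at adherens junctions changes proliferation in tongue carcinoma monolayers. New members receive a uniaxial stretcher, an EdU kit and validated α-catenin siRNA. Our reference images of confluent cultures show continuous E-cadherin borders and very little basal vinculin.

1. Plan to inhibit focal adhesion kinase (FAK) from your first run. Stretch can activate it despite scant basal vinculin, and its growth signal can conceal junctional inhibition.
2. Assign static and stretched chambers to vehicle, inhibitor, inhibitor plus control siRNA, and inhibitor plus α-catenin siRNA. Knockdown can only abolish an effect you have exposed.
3. Culture at confluence for about 40 hours in normal calcium so that junctions mature.
4. Add PF-573228, initially 10 µM, two hours early and maintain it, so FAK is blocked throughout loading.
5. Stretch by 20% for eight hours, including 10 µM EdU for the last two to label cells under load.
6. Image basal phospho-FAK Tyr925 in spare chambers to verify both activation and blockade.
7. Divide each stretched EdU fraction by its static partner to account for baseline drug effects. Compare log ratios across at least four experiments. Suppression that appears with inhibitor and disappears with α-catenin knockdown supports junctional inhibition.
8. Check the direction with a second FAK block, because other labs report mixed outcomes.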